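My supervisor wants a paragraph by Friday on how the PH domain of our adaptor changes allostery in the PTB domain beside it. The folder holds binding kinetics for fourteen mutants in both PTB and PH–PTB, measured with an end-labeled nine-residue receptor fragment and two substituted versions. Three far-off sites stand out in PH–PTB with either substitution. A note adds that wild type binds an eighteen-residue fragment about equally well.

That note tempts me to trust the nine-mer, but it tells me nothing about the mutants. Couplings belong to the whole assembly, and my three sites could go quiet with the longer fragment. Seeing them with both substitutions doesn't settle it, since I'm looking at the same stub and dye twice.

So the eighteen-mer experiments must precede any mechanism. I'll order its substituted versions and run both constructs with wild type, those three mutants and two quiet ones, repeating whole cycles.

I'll take koff/kon within one conformation, noting which, as extension may remove a phase. My coupling is RT ln of the product of the single-mutant Kds divided by the product of the wild-type and double-mutant Kds, making excess weakening negative. At each length I'll subtract PTB from PH–PTB and propagate errors. Differences staying above about 0.3 kcal/mol would implicate PH. Any that collapse I'll call ligand-specific, without claiming an artifact. There is too little precedent to predict which I'll get.

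Friday's paragraph will name the nine-mer and its dye in the conclusion and make no residue-level rewiring claim.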